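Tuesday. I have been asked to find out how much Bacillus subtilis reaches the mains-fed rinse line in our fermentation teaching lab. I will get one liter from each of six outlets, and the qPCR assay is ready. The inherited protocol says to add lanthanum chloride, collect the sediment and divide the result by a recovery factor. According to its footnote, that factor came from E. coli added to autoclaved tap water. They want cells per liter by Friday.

If I simply applied that factor, I could report a contaminated line as nearly clean. Without autoclaving, tap water may leave the sediment no richer in cells than the liquid above it. The factor also belongs to another species, so I cannot use it.

The change that matters most is sodium bicarbonate. I will dissolve it to 20 mM (1.68 g per liter), and only then bring lanthanum chloride to 0.2 mM. It probably supplies missing alkalinity, although that is not settled. Titrating to somewhere between pH 7 and 9 would not do the job.

After 20 minutes of mixing and an hour of settling, I will draw off nine tenths, save some, and resuspend the remainder.

Tomorrow I will try replicate B. subtilis spikes in fresh line water at 0, 10 and 20 mM bicarbonate. I need floc copies divided by floc plus supernatant copies, hoping to exceed 60%. Volume alone would give me 10%. For cells per liter, I also need overall recovery against a directly extracted spike.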